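**Handout: deciding whether subunits are together**

Centrifuging broken yeast cells is meant to reveal which proteins have joined stress granules, the clumps that form on heating. After mild heat, a protein can form visible spots in cells yet miss the pellet, probably because it lets go during lysis. Sturdier granule markers still sediment.

The general point is that a separation reports only the associations that survive it.

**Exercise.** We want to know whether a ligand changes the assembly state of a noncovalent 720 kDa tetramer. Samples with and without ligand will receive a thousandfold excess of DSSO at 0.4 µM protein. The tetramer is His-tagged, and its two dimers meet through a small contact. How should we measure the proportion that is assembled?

**Solution.** A native gel is tempting, but electrophoresis corresponds to lysis and pelleting, and the small contact to the loosely held granule protein. DSSO-treated tetramer can separate into dimers on the gel while staying whole in solution. Assembly would be underestimated, and a difference in gel survival could be mistaken for regulation by the ligand.

The yeast remedy, cross-linking first, doesn't transfer. Here the cross-linker may weaken the contact by modifying lysines without bridging it, although this is untested.

Use size-exclusion chromatography in physiological buffer, on a resin resolving 360, 720 and 1,440 kDa. Run each treated sample and its untreated counterpart at similar concentrations, keeping ligand in the buffer where appropriate, and compare peak areas. Discard nothing because of gel bands alone, and don't equate scarce dimer-to-dimer links with a failed reaction.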